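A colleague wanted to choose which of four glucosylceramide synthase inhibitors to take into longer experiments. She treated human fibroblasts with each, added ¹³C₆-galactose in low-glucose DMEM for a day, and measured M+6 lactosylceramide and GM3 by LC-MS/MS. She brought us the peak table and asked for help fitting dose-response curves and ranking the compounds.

We advised relabeling before ranking, using 2.5 mM tracer in regular 25 mM glucose DMEM without starvation. Although lowering glucose should reduce tracer dilution, it reportedly weakens labeling greatly, probably by slowing synthesis. Near the detection limit, partial inhibition can then look complete. The evidence is only qualitative, so she can check with 24 hours at 0, 5 and 25 mM glucose and constant tracer. She should fit the curves to M+6 plus M+12 per milligram of protein, because epimerization labels both hexoses and M+6 captures under a third of the labeled product.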